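Dear student,

Seeing strong phosphorylation of the messenger protein STAT6, you might declare a donor's B cells highly responsive to the cytokine IL-13. You could be wrong, because a clipped form of the receptor delivers that first signal while hindering what should follow. Passing one checkpoint doesn't guarantee passing the next. Keep that in mind for your project.

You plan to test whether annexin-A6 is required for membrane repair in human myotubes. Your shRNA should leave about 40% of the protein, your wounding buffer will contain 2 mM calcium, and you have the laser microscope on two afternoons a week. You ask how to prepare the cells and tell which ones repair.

Here too, the handiest evidence arrives before the outcome, and so misses later breakdowns. The customary few minutes of FM1-43 dye entry would be your STAT6, while staying alive is the response you care about. Tallying only clear dye failures could make annexin-A6 look less important than it is.

With incomplete knockdown, about half the traces may fit neither category, probably because some cells keep more protein than others. Other groups' results vary, so see whether it happens in your hands.

Add the shRNA about eight hours into differentiation, as myoblasts depleted earlier may not fuse. Use gridded dishes, photograph and number your targets, and record their traces. Then return an hour after wounding, make sure that unwounded neighbours are still there, and compare the proportion of targets missing with scrambled controls, including every cell whatever its trace showed.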